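When does a count of one really mean two? Neuroscientists sort neurons' responses into clusters and ask which set of task variables matches them best. The top-scoring set tends to be too small, probably in part because correlated variables produce clusters that merge. More generally, a method that cannot tell things apart reports fewer of them, and credits each with too much.

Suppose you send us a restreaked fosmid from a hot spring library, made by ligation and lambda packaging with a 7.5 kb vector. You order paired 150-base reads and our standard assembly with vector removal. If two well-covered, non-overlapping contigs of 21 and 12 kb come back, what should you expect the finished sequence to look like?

You might expect 33 kb of continuous genome, but one clone need not mean one fragment. The clone corresponds to the merged cluster, and its inserts to the underlying variables. Any error will be towards too few inserts and too much linkage. The resemblance is only logical, however. These pieces would be physically joined, so the molecule itself needs examining.

Your fosmid may contain two inserts separated by two full vector copies. Our assembler would collapse those copies, and trimming would remove the trace. The normal length cannot decide it, because 40.5 kb with one backbone and 48 kb with two both fall within lambda's range of roughly 38 to 52 kb. How often this happens is not established.

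Ask us for the untrimmed reads. Two contig ends should adjoin vector for one insert, and four for two. Then order long reads spanning each backbone into unique sequence, and a confirming digest. Meanwhile, report the contigs' linkage and common origin as unknown.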